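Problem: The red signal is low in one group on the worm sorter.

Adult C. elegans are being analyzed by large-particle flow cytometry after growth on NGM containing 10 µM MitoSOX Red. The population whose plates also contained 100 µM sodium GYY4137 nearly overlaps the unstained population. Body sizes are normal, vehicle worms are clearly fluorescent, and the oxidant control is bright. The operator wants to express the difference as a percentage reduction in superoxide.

Suspect the plates before calculating a percentage. GYY4137 can directly quench MitoSOX when they are applied together, so these animals may have received hardly any usable dye. Raising the gain cannot correct that. Neither the unstained nor the oxidant control would expose it, because neither combines donor and probe.

Support for this interaction is thin, so confirm it with no worms present. Reproduce your plate preparation with vehicle only, donor only, and each with dye, and inspect color and fluorescence. Read the same mixtures in a fluorometer, in buffer with xanthine and xanthine oxidase to generate superoxide. Subtract each dye-free blank from its matching dye reading, then divide the donor value by the vehicle value. A ratio below one by more than replicate scatter makes shared plates unreliable.

To correct the run, pilot treatment without dye, followed by three M9 washes and brief staining in darkness on donor-free 10 µM MitoSOX plates. Allow an hour on plain seeded plates before sorting. Verify any remaining decrease with membrane potential measurements and an independent redox sensor.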